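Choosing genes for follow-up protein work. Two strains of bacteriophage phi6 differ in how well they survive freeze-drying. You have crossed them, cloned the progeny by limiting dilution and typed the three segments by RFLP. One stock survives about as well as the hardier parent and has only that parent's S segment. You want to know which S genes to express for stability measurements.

Confirm the link to S before ordering constructs. Limiting dilution can admit several particles, and digests can miss a substantial second version of L or M. New mutations could also explain survival.

Sequence all segments of the passage you dried, alongside both parental stocks. Inspect raw traces for both alleles at several distinguishing sites, and list changes from the parents. Plaque-purify again, then genotype and dry several subclones. Include independent and reciprocal reassortants, because subclones inherit their founder's mutations. Choose genes once survival consistently follows S.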